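Reading quickly, I'd have taken a near-zero locking score to mean that a thalamic neuron ignores alternating current applied to the cerebellum. Yet such cells often fire at two opposite points of each cycle, which cancel when their phases are averaged.

In trypanosomes, local antisense RNA peaks that suggest faulty transcription termination appear when polyadenylated RNA is selected, but vanish in broader preparations, probably swamped by unchanged antisense. Both measurements lose a strong response by merging parts that behave differently.

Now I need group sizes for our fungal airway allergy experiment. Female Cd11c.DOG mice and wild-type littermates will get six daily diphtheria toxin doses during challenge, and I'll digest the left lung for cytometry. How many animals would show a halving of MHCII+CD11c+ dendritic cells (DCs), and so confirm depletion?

My gate also merges unlike parts, so it reports only their net change. In this model, conventional DCs fall while CD64+ inflammatory DCs can rise above control levels and replace them numerically. That is closer to the neurons' cancellation than to the RNA's dilution, so extra mice may have no difference to detect. I could declare a good depletion a failure.

I'll expect little or no fall in either total or CD11b+ DCs, and base group sizes on pilot variances for absolute XCR1+ cDC1 and Mgl2+ cDC2 counts. That means splitting CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ cells before gating Mgl2. For each conventional subset, depletion will be one minus the ratio of its mean count to that in challenged, toxin-treated littermates, and whichever subset needs more mice will set the number.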